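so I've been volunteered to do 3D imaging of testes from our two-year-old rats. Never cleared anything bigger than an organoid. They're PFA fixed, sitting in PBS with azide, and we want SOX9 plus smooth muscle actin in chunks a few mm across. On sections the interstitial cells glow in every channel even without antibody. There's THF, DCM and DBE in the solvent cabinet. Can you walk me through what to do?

I'd use iDISCO+, piloting on 2 mm chunks. The glow is probably Leydig cell lipofuscin, which survives clearing but lies outside the tubules.

- Remove the tunica gently, dehydrate through methanol, and leave overnight in 2:1 DCM:methanol.
- Wash in methanol, bleach overnight in cold 5% peroxide in methanol, and rehydrate.
- Permeabilize and block for two days each with Triton/DMSO buffers.
- Give primaries (around 1:200) and secondaries a week each at 37°C, washing a day after each. Use 647 for SOX9 and 568 for actin.
- Dehydrate, repeat DCM:methanol for three hours, rinse twice in DCM, and clear in DBE, using a fume hood.

Check methanol tolerance on sections first, with peroxide-free THF as your fallback. Include a no-primary chunk, and image an empty 488 channel to identify lipofuscin.

If the glow interferes, try three hours in 10 mM copper sulfate (50 mM ammonium acetate, pH 5) and wash before staining, since copper afterward can dim labeling. Results vary, so compare an untreated chunk.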